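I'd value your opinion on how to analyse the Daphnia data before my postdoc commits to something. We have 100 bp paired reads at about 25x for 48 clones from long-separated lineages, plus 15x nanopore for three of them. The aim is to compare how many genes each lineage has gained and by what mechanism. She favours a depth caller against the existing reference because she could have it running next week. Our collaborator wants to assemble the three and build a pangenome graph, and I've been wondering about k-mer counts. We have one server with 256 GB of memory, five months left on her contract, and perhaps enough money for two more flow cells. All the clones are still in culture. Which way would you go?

I would go with assemblies, compared directly, and skip the graph. Mechanism requires seeing copies in context, and divergence from the reference will bias depth calls. Exon-only gains can be retrocopies or complete duplicates with introns too divergent for 100 bp reads to align.

- Spend both flow cells on unrepresented lineages and topping up, aiming for 30x per representative. Treat cultures with antibiotics and clear their guts first.
- Assemble with Flye, which fits your server, and check for uncollapsed haplotypes masquerading as gains. Annotate identically, then use OrthoFinder, an outgroup, synteny and intron loss to classify gains.
- Let her run depth next week, then repeat against each clone's nearest assembly. Require exon-to-exon joins to call retrocopies, adding a separate splice-aware pass for the nanopore reads, since standard alignment can miss them. Keep k-mers for checking disputed copy numbers.

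Freeze the data at month three so she can write. If lineages outnumber affordable assemblies, report depth estimates for all and mechanisms for the assembled subset.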